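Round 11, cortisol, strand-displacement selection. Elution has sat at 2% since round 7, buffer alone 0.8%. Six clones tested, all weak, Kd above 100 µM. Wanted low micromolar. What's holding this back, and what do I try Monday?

My best bet is too little affinity pressure: if cortisol has stayed around 100 µM or higher, weak binders elute as well as tight ones.

- On Monday, test rounds 7 and 11 with 0, 1, 10 and 100 µM cortisol, keeping solvent matched.
- Restart from round 6 or 7 at the lowest concentration that beats buffer, then drop about threefold every round or two.
- Leaky sequences make up around 40% of your eluate, so add buffer washes and shorten the cortisol elution.
- Sequence early and late pools for rare families enriched at low cortisol.

Check that your Kd values account for capture strand competition, which inflates them. If three more rounds bring nothing, use a fresh library or a doped version of a published cortisol aptamer.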